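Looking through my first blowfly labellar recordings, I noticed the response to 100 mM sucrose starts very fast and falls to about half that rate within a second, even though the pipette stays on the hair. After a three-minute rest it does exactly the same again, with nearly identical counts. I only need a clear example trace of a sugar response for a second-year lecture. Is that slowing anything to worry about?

No, that slowing is normal sensory adaptation. A blowfly sugar neuron fires fastest just after contact, then declines towards a lower, steadier rate while the stimulus stays on. Getting nearly identical counts after three minutes shows that the hair is healthy and recovering fully, so you probably already have your example.

Choose the recording with the flattest baseline and one clearly dominant spike size, and show the first second or two. Add a bar marking the stimulus, plus time and voltage scale bars. Label the contact artefact so that students don't mistake it for a spike, and mention that recording only begins when the pipette touches the hair, so the trace beforehand says nothing about resting activity.

The slowing makes a good teaching point, too. Ask the students to count spikes in an early and a late 100 ms window, and they can find the adaptation for themselves.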